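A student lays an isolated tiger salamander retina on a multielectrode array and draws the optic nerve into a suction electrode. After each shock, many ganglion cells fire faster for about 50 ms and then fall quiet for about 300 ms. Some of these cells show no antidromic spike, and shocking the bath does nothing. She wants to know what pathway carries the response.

The phases of a nerve shock response can have different causes. In salamander, brief excitation survives a gap-junction blocker that removes the later suppression.

**1. Do her observations show that excitation arrives from coupled neighbors?**

No. Neither missing antidromic spikes nor an ineffective bath shock excludes a change in intrinsic excitability caused by stimulating the nerve. Without drugs, she can only say that the excitation depends on nerve stimulation.

**2. How should she test each phase?**

She should choose cells firing above 1 Hz and give 100–200 shocks, 1–1.5 seconds apart, in darkness. Using bin edges of 0, 10, 20, 40, 80, 160, 320 and 640 ms, she compares each bin with the 320 ms before the shock, bootstrapping trials with Bonferroni correction. Raw traces should confirm antidromic latencies near 5 ms.

The decisive step is to record the same cells in 100 µM meclofenamic acid, where loss of suppression shows that the blocker acted. Separately, she blocks inhibition with 100 µM picrotoxin and 1 µM strychnine.

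She can then raise potassium to 13 mM, replacing sodium, and see whether more cells are excited while the antidromic fraction holds steady. This is only suggestive, since potassium also affects the network and which cells qualify. If she adds flicker, she fits spike probability against the filtered stimulus at each delay, using a sigmoid with both bounds free. A raised floor indicates nonspecific firing, and a lowered ceiling indicates reduced gain.

**3. What if both treatments remove suppression but spare excitation?**

Suppression then probably passes through coupled inhibitory amacrine cells. Coupling alone is unlikely to explain the excitation, and transiently altered excitability is plausible. That inference is indirect, because blockade may be incomplete and excitatory synapses and efferent fibers remain untested.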